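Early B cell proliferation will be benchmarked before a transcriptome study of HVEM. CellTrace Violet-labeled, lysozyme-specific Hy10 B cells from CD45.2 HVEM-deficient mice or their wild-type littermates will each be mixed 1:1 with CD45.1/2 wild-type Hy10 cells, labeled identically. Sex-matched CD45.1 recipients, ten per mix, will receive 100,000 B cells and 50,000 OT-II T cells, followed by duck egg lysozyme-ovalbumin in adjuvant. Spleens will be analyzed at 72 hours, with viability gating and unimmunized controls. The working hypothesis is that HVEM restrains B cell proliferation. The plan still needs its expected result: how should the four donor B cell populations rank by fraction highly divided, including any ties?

The four populations are the HVEM-deficient cells, their wild-type partners, the littermate wild-type cells and their wild-type partners. The hypothesis places the deficient cells first. Whether the other three tie depends on whether a cell's division is affected by the population sharing its host. HVEM engages BTLA on helper T cells and dampens the help they deliver, so its loss should improve access to a resource that both populations use.

The supply of that resource can be approximated. If about a tenth of transferred cells settle in the spleen, some 10,000 Hy10 cells will depend on 5,000 OT-II cells, with few endogenous helpers available so early. The T cells will multiply, but so will the B cells, and cells highly divided at 72 hours must have obtained help during the first day or two, when contacts are long and helpers scarce. Deficient cells make up half the responders, enough to affect the remainder. For illustration, a 60:40 split of fixed help leaves their partners with a fifth less than wild-type cells receive in the control mix.

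Other influences appear smaller. Even a microgram of conjugate contains around ten trillion molecules, against roughly a billion receptors on the engrafted cells, so antigen depletion by a neighbor is unlikely. The CD45 difference should barely affect division, and three days leaves little time for rejection in sex-matched hosts. Dye saturation should not conceal the order either, since a day's lag followed by cycles of eight to ten hours allows about five or six divisions, within the resolution of CellTrace Violet.

The expected ranking is therefore HVEM-deficient cells highest, littermate wild-type cells and their CD45.1/2 partners tied in the middle, and the CD45.1/2 partners of deficient cells lowest. The middle tie is very likely. The last gap is only moderately likely, because help is not strictly fixed and the comparison spans different mice, so the two CD45.1/2 populations will be analyzed separately rather than pooled.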